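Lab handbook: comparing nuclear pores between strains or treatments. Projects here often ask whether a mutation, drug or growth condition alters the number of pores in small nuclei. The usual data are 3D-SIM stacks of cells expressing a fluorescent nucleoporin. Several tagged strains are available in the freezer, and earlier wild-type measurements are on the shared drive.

A quick comparison with archived numbers can report a difference between tags as a gain or loss of pores.

1. Keep one nucleoporin and fluorophore throughout, because counts depend on the marker in ways that brightness and subcomplex do not predict.
2. When switching markers, image old and new wild-type strains together over independent replicates. Evidence on these offsets is thin, so measure yours.
3. Include stage-matched controls every session, because counts vary between experiments and rise through interphase.
4. Repeatedly record and mask the brightest voxel, starting with a spheroid 320 nm wide and 625 nm deep and stopping at 25% of the nuclear maximum. Inspect, then freeze the settings for consistency.
5. Divide counts by convex hull area, since bigger nuclei hold more pores. Hulls are unsuitable for lobed nuclei.
6. Report densities divided by that session's same-marker control mean, so shared offsets cancel.
7. Check background-subtracted, unreconstructed fluorescence per area, because clustering also reduces spot counts.
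8. For absolute numbers, divide by simulated recovery, since merging hides roughly 10–30% at 4–7 pores per square micrometer. Name the marker, because its offset remains.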